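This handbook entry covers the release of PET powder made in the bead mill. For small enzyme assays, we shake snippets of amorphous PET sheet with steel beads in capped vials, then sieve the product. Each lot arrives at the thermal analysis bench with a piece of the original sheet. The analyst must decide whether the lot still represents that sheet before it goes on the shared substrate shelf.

1. Compare the height of the glass transition step, ΔCp, in powder and sheet. Only mobile amorphous PET contributes to it. Milling can make that material rigid and harder to hydrolyze with no rise in crystallinity.

2. To obtain it, scan three air-dried 5–10 mg portions of each from 0 to 300 °C at 10 °C/min in a DSC calibrated for heat capacity. Use first heatings, because melting removes the evidence.

3. Project peak-free baselines to the transition midpoint, since peaks distort the height. Divide their separation (W/g) by the heating rate (K/s).

4. Account for all the polymer. The mobile share is ΔCp/(0.405 J/(g·K)), the crystalline share is (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g), and the remainder is rigid amorphous.

5. Release lots within three percentage points of the sheet for crystallinity and five for each amorphous share. Remake failures with liquid nitrogen cooling, since frictional heat is the likely cause.

6. Test these unvalidated tolerances by digesting pre-frozen and uncooled powders of one sieve cut. Check whether product release follows the mobile share.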